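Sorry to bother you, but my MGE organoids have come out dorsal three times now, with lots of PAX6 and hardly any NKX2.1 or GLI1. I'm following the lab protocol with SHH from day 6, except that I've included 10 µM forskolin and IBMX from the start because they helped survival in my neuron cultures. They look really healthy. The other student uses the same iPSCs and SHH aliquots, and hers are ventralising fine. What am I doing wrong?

The forskolin and IBMX are almost certainly the cause. Together they raise cAMP and strongly activate PKA, which turns GLI3 into its repressor form and blocks the SHH response. That fits your low GLI1 and healthy dorsal tissue, and your colleague's success largely clears the cells and SHH. It's an easy trap, since the same drugs do help neurons survive.

Start a new batch without either drug, making fresh medium if you added them to the bottle. More SHH or SAG is unlikely to compensate, because PKA acts downstream of both. I wouldn't try to rescue the older organoids, as their regional identity is probably set.

To confirm it, keep a few wells on the drugs and compare GLI1 and PTCH1 by qPCR two to three days after adding SHH. Both should be clearly higher without the drugs, with NKX2.1 staining following by roughly day 18 to 25. If they stay low, run a batch alongside your colleague using her media, and compare SHH handling and WNT inhibitor timing.

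If early survival is poor, use 10 µM Y-27632 for the first day or two after aggregation, or whatever your protocol specifies. You can bring cAMP support back during neuronal maturation, once patterning is complete.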